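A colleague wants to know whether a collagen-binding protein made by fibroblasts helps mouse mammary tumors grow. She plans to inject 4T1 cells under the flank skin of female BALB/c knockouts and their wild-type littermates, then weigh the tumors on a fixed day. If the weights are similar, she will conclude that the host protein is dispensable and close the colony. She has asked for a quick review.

Every tumor weight comes from cells growing in one particular tissue of one particular host. Her comparison therefore measures what the protein contributes under the skin, which may differ from what it contributes in the breast.

That distinction matters for human MDA-MB-231 xenografts. Losing host integrin α11 slows them in the mammary fat pad without a detectable subcutaneous effect, whereas differences among Rag1-null strains show in the flank and go undetected in the fat pad. Whether 4T1 behaves similarly in her immunocompetent mice is an open question, but she should not close a colony on flank data alone.

She should add knockout and wild-type groups implanted in the fourth mammary fat pad, making four separate groups of age-matched females. The cell preparation, dose, implantation procedure and pain relief should match throughout. After confirming placement and weighing the tumors, she should fit log weight to genotype, site and their interaction, which tests whether the genotype ratio changes with site.

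I recommend keeping the colony until both comparisons are complete and naming the site in any negative conclusion.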